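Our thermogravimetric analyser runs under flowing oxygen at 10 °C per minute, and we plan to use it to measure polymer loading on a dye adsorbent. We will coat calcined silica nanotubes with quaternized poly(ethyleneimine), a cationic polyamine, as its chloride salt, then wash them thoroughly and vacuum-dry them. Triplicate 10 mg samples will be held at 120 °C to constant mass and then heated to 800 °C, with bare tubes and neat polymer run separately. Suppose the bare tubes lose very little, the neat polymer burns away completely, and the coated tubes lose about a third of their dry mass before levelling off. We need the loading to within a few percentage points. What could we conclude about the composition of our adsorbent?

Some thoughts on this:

Mass lost between the dry plateau at 120 °C and the final plateau is what the balance gives us. Calling that polymer loading requires the lost material to be polymer and the residue to be silica, so I want to know whether anything else could leave, or any polymer stay behind.

Could water account for much of the loss? Quaternary ammonium chlorides are hygroscopic, but holding to constant mass removes the loosely held water and sets a dry reference. Even if tightly bound water made up five percent of the coating, it would shift a one-third loading by less than two percentage points. Early polymer decomposition during the hold should be minor, and substantial breakdown would show as a failure to level off.

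What about the silica itself? Surface silanols condense and release water on heating, but these tubes were calcined and the bare sample loses very little. Aqueous coating could restore some silanols. Yet an extra one percent loss from a component making up two thirds of the sample is only about 0.7 percentage points, comfortably within tolerance.

Might char or chloride remain? Silica could shelter some carbon, so the neat polymer is not a perfect model. However, flowing oxygen up to 800 °C is strongly oxidising, and the coated sample reaches a plateau. Chloride leaves as hydrogen chloride or volatile alkyl chlorides, and thorough washing should have removed soluble salts and free polymer. The measured loss thus includes the counterions, as it should for the chloride salt.

Is the signal large enough? About 3.3 mg disappears from each sample, dwarfing buoyancy and drift of tens of micrograms, and triplicates will reveal uneven coating.

We could conclude, with good confidence, that the dry adsorbent is about one third quaternized polymer chloride and two thirds silica by mass, or roughly 0.5 g of polymer per gram of silica. The measurement should be good to a few percentage points as it stands.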